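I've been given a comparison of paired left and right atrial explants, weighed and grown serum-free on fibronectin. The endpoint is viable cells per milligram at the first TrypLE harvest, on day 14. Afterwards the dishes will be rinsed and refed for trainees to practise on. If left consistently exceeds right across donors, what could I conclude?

Unequal amounts of tissue would be the obvious objection, but the counts are divided by mass. I do notice that digested dishes stay in use. Enzymes remove exposed material besides their target, and TrypLE probably strips fibronectin, so later serum-free harvests can fail unless the coating is renewed.

To mislead me, though, that damage would have to precede the growth I measure. All my counted cells grow out before their dish ever meets the enzyme. The trainees may get sparse cultures, but that cannot change my numbers.

I'll harvest both sides identically, without recoating, and analyse the counts as pairs. A consistent excess would mean that left atrial tissue yields more initial outgrowth per milligram under these conditions.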